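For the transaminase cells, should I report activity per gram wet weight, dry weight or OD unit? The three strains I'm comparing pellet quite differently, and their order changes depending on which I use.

Use dry weight as your main basis, reported as U per g dry cells, with one unit defined as 1 µmol of product per minute under your stated conditions. Wet weight includes trapped water, which will differ between strains that pellet differently. OD depends on cell size, shape, clumping and inclusion bodies, so it also represents different amounts of biomass in each strain.

I would do it this way:

1. Grow three independent cultures of each strain, with the same induction and harvest conditions.
2. Wash and resuspend each in buffer, and take the assay, OD and weighing samples from that same well mixed suspension. Dilute OD samples to read between about 0.1 and 0.5.
3. Spin down enough for at least 20 mg of dry cells, roughly 50 to 60 mL at OD 1 for E. coli, in preweighed tubes. Spin harder if a pellet is loose, since lost cells inflate the apparent activity.
4. Rinse once quickly with water, record the wet weight, and dry at 80 to 105 °C to constant weight in tubes that tolerate it. Cool in a desiccator, and include an empty tube as a blank.
5. Measure initial rates below about 10% conversion, with the same PLP concentration throughout (0.1 to 1 mM is usual). Check that doubling the cells doubles the rate.

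This gives you conversion factors for each strain, so you can use OD day to day and convert existing results, provided the growth conditions match. If the dry weight activities are within replicate scatter, treat the strains as tied.

For choosing a production strain, also report U per litre of culture, since a slightly less active strain may win by growing denser. Wet weight is handy for dosing reactions once you have settled on one strain. If you want to compare enzyme expression, use lysate activity per mg protein alongside a gel, because whole cell rates also reflect substrate uptake.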